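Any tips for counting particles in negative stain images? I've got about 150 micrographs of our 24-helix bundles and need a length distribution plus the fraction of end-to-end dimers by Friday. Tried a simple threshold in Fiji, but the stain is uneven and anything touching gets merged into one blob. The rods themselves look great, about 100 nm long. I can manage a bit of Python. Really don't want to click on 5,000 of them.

I'd flatten the background, then use a ridge detector, which finds each rod's centreline and copes with uneven stain much better than a threshold. Fiji's Ridge Detection plugin does this and can run from a macro.

- Check the pixel size, bin to about 1 nm per pixel and convert to 32-bit. Subtract a copy blurred with a sigma of about 50 nm, smooth by 2 pixels, and normalise contrast before converting to 8-bit.
- Set the line width to your measured rod width, probably 12 to 18 nm, and look for bright lines if the rods are pale. Tune the thresholds on five varied images, then freeze the settings and run the batch, saving overlays.
- In Python, discard traces that touch the border, branch or are too wide. Avoid watershed, which tends to chop rods and split real dimers.
- Plot the lengths. Monomers should sit near 100 nm and dimers near 200 nm, so cut at the valley. Also pair traces whose ends lie within about 10 nm and whose axes agree within about 20 degrees, since stain at the joint can split a dimer.

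Hand-measure about 200 particles as a check, because ridge detection can misplace the tips by a few nanometres. Dimers hit borders and neighbours more often than monomers, so compare the dimer fraction too. Say which definition you report: with M monomers and D dimers, the fraction of bundles in dimers is 2D/(M + 2D). Bootstrap by micrograph for error bars.

If the overlays still look poor after a couple of hours, train ilastik on a few images with rod, background and stain artefact classes, then skeletonise the masks in scikit-image. And if Friday gets close, you don't need all 5,000. Measuring every rod in randomly chosen images until you reach 500 takes an hour or two and gives a dimer fraction within roughly four percentage points.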